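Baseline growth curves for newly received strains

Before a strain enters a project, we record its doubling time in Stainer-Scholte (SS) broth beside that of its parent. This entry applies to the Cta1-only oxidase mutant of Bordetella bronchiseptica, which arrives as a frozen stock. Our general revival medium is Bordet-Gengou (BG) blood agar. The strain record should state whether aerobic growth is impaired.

1. Revive the mutant on BG at 37°C one day ahead of its parent, because they need about 72 and 48 hours respectively. Check hemolysis while they are on blood.
2. Subculture once on SS agar, made with the broth's supplement and about 1.5% agar. Do not skip this to save a passage. Picked directly from BG, the mutant fails in broth and would be wrongly recorded as impaired, whereas SS colonies grow at close to the parental rate.
3. Treat the parent identically, so that prior medium cannot explain a difference. Examine the plates daily, provisionally for two to three days at 37°C.
4. Shake three or more single-colony starters per strain at 37°C, then dilute to an OD600 of 0.1 for an even start. Measure viable counts too, because dead cells also scatter light.
5. On first use, compare equal inocula from BG and SS agar, since this unexplained effect has been described only qualitatively. Failure from both suggests true impairment. If growth returns, sequence the culture against the original mutant stock to check for suppressors.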